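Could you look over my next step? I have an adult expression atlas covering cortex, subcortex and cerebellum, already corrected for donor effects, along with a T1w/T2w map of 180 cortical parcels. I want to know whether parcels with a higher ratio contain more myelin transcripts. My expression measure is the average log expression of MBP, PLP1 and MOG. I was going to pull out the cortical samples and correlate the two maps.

Go ahead with the cortical samples. Dropping other structures can hurt when you learn gene weights by partial least squares against coordinates, because differences between structures help determine those weights. Your three genes and their equal weights are already fixed, so a cerebellar sample cannot change any cortical score.

Compute your average for each cortical sample, summarize it within the same parcels as the imaging, and correlate the maps. Assess significance with a spin test, and compare against a coordinates-only baseline, since two smooth maps can agree simply through position.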